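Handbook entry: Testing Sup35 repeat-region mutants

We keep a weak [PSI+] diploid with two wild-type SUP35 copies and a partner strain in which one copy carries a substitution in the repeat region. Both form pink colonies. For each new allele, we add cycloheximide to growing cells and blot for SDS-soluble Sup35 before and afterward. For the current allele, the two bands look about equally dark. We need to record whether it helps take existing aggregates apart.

Each band reflects a balance between release from aggregates and capture by their ends. Cycloheximide stops the supply of new Sup35, but capture continues, so the soluble pool normally falls in a weak variant. A mutant that increases release may only cancel this fall. Demanding a darker band would miss it.

1. Match total Sup35 expression between the strains and keep the variant the same, because both affect the balance.
2. Run a wild-type pilot to find when the decline is clear, starting at about 100 minutes.
3. Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. Sample again at the chosen time.
4. Measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, which leaves polymers intact. Boil a parallel aliquot to measure the total.
5. Calculate R = soluble after / soluble before for each culture and treatment.
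6. **Compare the mutant's R with the wild-type R, rather than with 1.** It must be significantly higher in cycloheximide alone. A value near 1 can be positive, because wild type shows what capture would otherwise remove.
7. **Require guanidine to lower the mutant's R significantly, restoring the decline.** This shows that the protein can still be captured, which argues against simple failure to incorporate. Wild type with guanidine shows the inhibitor's general effect.
8. Check the treatments on semi-denaturing agarose gels. Polymers should shrink in cycloheximide and be larger with guanidine present.
9. Before recording a negative, try a higher mutant-to-wild-type ratio, because sensitivity depends on dose. Pink colonies do not count against an allele, since curing is not required.

If steps 6 and 7 both hold, record enhanced resolubilization. This indirect inference establishes neither a release rate nor net clearance. The approach rests on one mutant and a kinetic model, so measure the baseline anew for every variant.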